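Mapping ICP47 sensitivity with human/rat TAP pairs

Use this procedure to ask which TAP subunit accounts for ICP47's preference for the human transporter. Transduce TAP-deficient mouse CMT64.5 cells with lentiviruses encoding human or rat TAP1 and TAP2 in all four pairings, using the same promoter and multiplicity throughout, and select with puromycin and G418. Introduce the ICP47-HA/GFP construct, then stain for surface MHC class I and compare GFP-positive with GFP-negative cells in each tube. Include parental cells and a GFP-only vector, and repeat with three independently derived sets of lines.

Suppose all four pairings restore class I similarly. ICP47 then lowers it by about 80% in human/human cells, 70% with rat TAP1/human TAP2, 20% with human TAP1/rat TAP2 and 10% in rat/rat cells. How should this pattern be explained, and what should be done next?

Compare pairings that differ in one subunit. Replacing human TAP2 with rat TAP2 cuts inhibition by 60 percentage points with either TAP1 partner, from 80% to 20% or from 70% to 10%. Replacing TAP1 costs only 10 points in either background.

A poorly assembled mixed transporter might look unusually sensitive, but all four pairings restore class I similarly, and the matched-species pairs follow the same pattern. Comparing GFP-positive and GFP-negative cells within each tube also accounts for each line's baseline. ICP47 binds in a cavity formed by both subunits, so TAP1 can supply important contacts while contributing little to the species difference, provided those contacts are conserved.

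The preference for human TAP is therefore determined mainly by TAP2, with at most a small contribution from TAP1. Next, make reciprocal human/rat TAP2 chimeras with a fixed TAP1 partner, concentrating on the transmembrane region that lines the cavity. Confirm that each restores class I, repeat the ICP47 comparison, and narrow the segment that transfers sensitivity to individual residues by reciprocal substitutions.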